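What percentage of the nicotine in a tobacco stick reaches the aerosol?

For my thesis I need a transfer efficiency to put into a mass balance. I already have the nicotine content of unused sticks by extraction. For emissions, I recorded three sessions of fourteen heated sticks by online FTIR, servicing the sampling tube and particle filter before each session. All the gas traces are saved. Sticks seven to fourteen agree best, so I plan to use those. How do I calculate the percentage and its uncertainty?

Transfer efficiency is 100 × Y/M, where Y is aerosol yield and M is nicotine per unused stick, but your choice of sticks could make Y too small. Residue building up in the tube and filter can soak up nicotine and let it out slowly. Late readings may then agree while your balance assigns the missing nicotine to the spent stick or device.

Overlay nicotine and acetaldehyde for each stick. In each session, retain stick one and its successors up to, but excluding, the first whose nicotine peak slips later relative to acetaldehyde or whose yield declines. That may leave three or four. If timing and recovery stay stable, retain everything.

Compute Y = Q × ∫(C − background) dt over the whole signal, with total diluted flow Q and mass concentration C at identical temperature and pressure. Average within sessions, then across the three. Combine the relative standard errors of Y and M in quadrature to get the efficiency's relative standard error.

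That excludes sampling bias, whose size is not well established. Check Y by pad collection and chromatography before closing your balance.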